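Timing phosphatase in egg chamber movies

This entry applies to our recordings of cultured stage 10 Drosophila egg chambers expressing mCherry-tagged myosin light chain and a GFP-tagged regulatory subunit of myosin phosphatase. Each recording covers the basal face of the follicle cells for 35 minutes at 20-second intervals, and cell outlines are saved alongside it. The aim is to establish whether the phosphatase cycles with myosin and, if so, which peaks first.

The saved outlines enclose both the place where phosphatase gathers and the area it leaves. Gains and losses cancel, so the basal mean barely moves. Trimming off junctions still leaves most of this cancellation.

1. Register each cell on its centroid and time-average the myosin channel to locate the brightest medial patch.
2. Fit a small square inside that patch's half-maximum contour, away from junctions. Ignore GFP during placement to avoid bias.
3. Hold the square fixed relative to the cell, because chasing bright pixels can create correlations.
4. Measure both channels in the square and the full outline, correct bleaching, and normalize each trace to its mean. Local pulses with a flat total suggest redistribution.
5. Take the period from the first nonzero-lag peak of the local autocorrelation, and the delay from the peak of corr[myosin(t), phosphatase(t + τ)]. Positive τ means phosphatase trails.
6. Since no optimal square size is established, try several on a few cells and adopt the smallest giving a stable delay.
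7. Repeat with an inert fluorophore, because contraction and focus changes can mimic pulses.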